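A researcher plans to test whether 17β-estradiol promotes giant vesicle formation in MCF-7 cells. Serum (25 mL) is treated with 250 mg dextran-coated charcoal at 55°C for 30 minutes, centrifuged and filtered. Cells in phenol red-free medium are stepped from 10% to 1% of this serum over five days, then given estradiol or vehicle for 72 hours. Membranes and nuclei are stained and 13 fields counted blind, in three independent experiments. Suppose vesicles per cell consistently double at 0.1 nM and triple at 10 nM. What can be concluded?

The first consideration is whether the controls are really deprived of estrogen. Charcoal stripping is incomplete, particularly for steroid sulphates, and MCF-7 cells can retain hormone. However, 10 mg of charcoal per millilitre is a substantial treatment. As a rough estimate, serum starting at 0.1 nM estradiol, stripped by 90% and used at 1%, would contribute 0.1 pM, a thousandth of the lower dose. Five days of medium changes without phenol red further reduce carryover. Any remaining activity would be shared by both groups and would tend to shrink the response. It would have to approach receptor saturation to hide the effect, and the doubling at 0.1 nM shows that the cells have ample room to respond.

A second consideration is that estradiol promotes growth and survival in low serum, so treated cultures will probably be denser after 72 hours. Expressing vesicles per cell removes the simple effect of having more cells. Crowding would have to cause a two- to threefold counting bias to explain the result, which is unlikely with individually stained nuclei. Likewise, staining is common to both groups and would not by itself produce a graded hormone response. Changes in cell size or growth state could contribute to vesicle formation, but these would be routes by which estradiol acts.

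The supported conclusion is that estradiol increases giant vesicle abundance in hormone-deprived MCF-7 cells in a dose-dependent manner, about twofold at 0.1 nM and threefold at 10 nM, consistent with promoting their formation. The modest further rise over a hundredfold dose range fits a high-affinity response approaching saturation. The counts do not identify the receptor or distinguish faster formation from slower release. Fulvestrant or ERα knockdown would test receptor dependence, and time-lapse imaging would separate formation from loss.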